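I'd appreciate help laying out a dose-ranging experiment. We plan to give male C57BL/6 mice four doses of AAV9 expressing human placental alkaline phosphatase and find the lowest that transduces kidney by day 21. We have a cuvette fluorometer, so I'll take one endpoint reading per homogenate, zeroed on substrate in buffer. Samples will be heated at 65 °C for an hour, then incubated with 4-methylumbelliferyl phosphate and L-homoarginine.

Your series needs a fifth group that receives vehicle alone. In the plate version of this assay, kidneys from these mice give high readings with no reporter present, despite both suppression steps. Zeroing on buffer leaves tissue activity in the reading, so even an ineffective dose could appear to work.

1. Find out how much carries over to your cuvettes by comparing kidney and liver from about three uninjected mice with buffer and placental phosphatase standards. If kidney is as low as liver and buffer, interpret it normally.

2. Include vehicle kidneys in every session, matching protein and incubation time to the dosed samples.

3. Reserve part of each kidney for paraformaldehyde fixation and nitroblue tetrazolium/X-Phos staining, with vehicle kidney and a known positive tissue in the batch.

4. Where a dose reads about as high as vehicle and fails to stain, record background and give no expression value. Weak transduction is still possible at that dose.

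Report as your lowest demonstrated dose the first that both exceeds vehicle kidney and is confirmed by staining or reporter mRNA.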